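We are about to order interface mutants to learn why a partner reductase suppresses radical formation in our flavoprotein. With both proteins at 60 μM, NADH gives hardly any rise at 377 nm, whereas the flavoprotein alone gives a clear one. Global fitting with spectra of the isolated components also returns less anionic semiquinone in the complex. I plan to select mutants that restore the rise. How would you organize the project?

First establish that there is suppression to explain. Docking can dim a semiquinone's band while favoring its formation, and your fit would call that inhibition. A mutant that merely binds poorly could then restore the rise while making less radical.

Start with the wild-type pair. Under anaerobic conditions, add dithionite to the flavoprotein until the 377 nm band peaks. Introduce the reductase without extra reductant, reaching 60 μM each, and compare against the sum of the individual spectra adjusted for dilution. Time the change by stopped flow. A fast decrease, with no reductase reduction and no loss of spins by electron paramagnetic resonance (EPR), supports an optical effect.

The deciding measurement is EPR on matched NADH endpoints frozen with and without reductase. Use identical, nonsaturating settings, convert double integrals using standards of known spin concentration, and account for the resting proteins' signals.

Order mutants to explain whichever effect those counts show, and score them the same way. Such masking is documented for only one pair, so your reductase may still prove to be a true suppressor.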